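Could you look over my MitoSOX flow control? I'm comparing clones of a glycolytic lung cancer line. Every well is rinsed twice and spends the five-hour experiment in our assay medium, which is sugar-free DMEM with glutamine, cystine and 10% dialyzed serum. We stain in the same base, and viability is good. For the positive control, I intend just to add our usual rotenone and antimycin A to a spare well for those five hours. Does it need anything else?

Go ahead as planned. This control can stay near baseline when glycolytic cells have glucose available during treatment, probably because it supports their ATP and antioxidant supply. Your assay medium has no sugar and your serum is dialyzed, so that concern does not apply.

Add the inhibitors at your usual doses, include a matched vehicle well, then stain, wash and acquire promptly with a compatible viability dye. Responses to these inhibitors vary between labs, so confirm on the first run that the live-cell median rises clearly above vehicle.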